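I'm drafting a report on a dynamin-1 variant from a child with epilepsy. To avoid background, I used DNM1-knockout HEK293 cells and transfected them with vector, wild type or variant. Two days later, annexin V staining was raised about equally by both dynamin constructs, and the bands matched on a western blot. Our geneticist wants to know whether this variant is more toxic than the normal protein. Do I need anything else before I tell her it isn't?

Yes, first blot for dynamin-2. Your knockout leaves this paralog intact, and added wild type might kill merely by raising total dynamin activity too far. A tie therefore cannot clear the variant.

If dynamin-2 is plentiful, rerun your three transfections a day after either DNM2 or nontargeting siRNA. Cells need some dynamin, so use a depletion that vector wells tolerate, and score each arm against its own vector. Look for wild-type death disappearing while variant death remains, which points to acquired toxicity. Precedent for this is slim, so verify any separation using another siRNA.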